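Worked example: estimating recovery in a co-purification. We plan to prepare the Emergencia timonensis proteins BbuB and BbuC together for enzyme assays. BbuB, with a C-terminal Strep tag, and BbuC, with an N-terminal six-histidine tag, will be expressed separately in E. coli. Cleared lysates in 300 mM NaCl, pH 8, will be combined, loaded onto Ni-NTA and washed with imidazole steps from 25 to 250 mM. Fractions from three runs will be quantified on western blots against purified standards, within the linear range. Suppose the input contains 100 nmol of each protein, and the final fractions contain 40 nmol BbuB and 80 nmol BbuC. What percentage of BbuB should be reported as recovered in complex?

Let's first choose the denominator. We put in 100 nmol of BbuB and recover 40, which is 40%. Dividing 40 by the 80 nmol of BbuC answers a different question: half the recovered BbuC would be occupied if the complex is one-to-one.

Now we ask whether BbuB could reach those fractions by sticking to the resin itself. The Strep tag has only one histidine, and we have 300 mM salt and washes starting at 25 mM imidazole, which normally remove weak binders early. A histidine-rich surface patch or aggregation could retain some protein, but it would take several nanomoles to shift our figure noticeably, and 40 to explain it entirely. Nothing here suggests that, and trace background is more likely. A run with BbuB lysate alone would confirm it.

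Next we check whether the calibration errors cancel. The two proteins may transfer and stain differently, but each has its own purified standard, and our ratio compares BbuB with BbuB. An error in the standard's concentration therefore cancels. Crude input and clean eluate could blot somewhat differently, which would not cancel, but the input is abundant enough to need substantial dilution to reach the linear range, so we expect little interference.

We should report about 40% of input BbuB as recovered in complex with BbuC, as judged by co-purification, alongside 80% recovery of BbuC. We need no correction for lost BbuC, because we are reporting the yield actually recovered, which may be lower than the fraction bound in the lysate.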